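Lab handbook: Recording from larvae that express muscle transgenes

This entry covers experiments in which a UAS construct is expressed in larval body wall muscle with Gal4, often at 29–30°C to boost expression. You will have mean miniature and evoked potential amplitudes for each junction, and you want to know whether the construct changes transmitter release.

1. Compare heterozygous driver larvae with wild type reared beside them. Warm-reared drivers can have minis roughly a third smaller and quantal content half again as high, but evidence is limited, so measure yours.
2. Judge the construct against the driver. Do not also require a difference from wild type, because lost compensation can return quantal content to that level.
3. Compare construct-only larvae with wild type to detect leak or insertion effects.
4. Repeat release phenotypes at 25°C, since heat can make compensation for impaired receptors fail. Verify expression, since cooling weakens Gal4.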